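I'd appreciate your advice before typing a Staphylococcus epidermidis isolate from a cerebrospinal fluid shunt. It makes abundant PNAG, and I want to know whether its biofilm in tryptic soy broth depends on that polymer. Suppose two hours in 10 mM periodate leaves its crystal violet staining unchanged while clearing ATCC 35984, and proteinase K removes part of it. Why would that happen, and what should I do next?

Biofilms can depend on both PNAG and protein yet survive periodate, despite a working control. The cause is unproven: periodate might open sugar rings without severing the backbone, or oxidize too little PNAG.

Labs get differing results, so test your isolate with periodate and PNAG-cleaving dispersin B side by side, each against its buffer. Give washed wells 200 µl of enzyme (20 µg/ml in Tris, 30 minutes, 30°C), then rinse and stain. If dispersin B and proteinase K each remove biofilm beyond replicate variation, report a mixed matrix, whatever periodate does.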